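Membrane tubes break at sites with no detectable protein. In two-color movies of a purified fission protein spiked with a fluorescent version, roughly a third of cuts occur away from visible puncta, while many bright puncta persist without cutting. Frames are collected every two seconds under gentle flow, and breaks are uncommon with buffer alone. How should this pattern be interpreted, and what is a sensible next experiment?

The likeliest interpretation is that small, brief or mostly unlabeled assemblies do the cutting, while many bright puncta are stalled scaffolds or aggregates. The buffer control supports protein dependence, and undetectable does not mean absent: at 5% labeling, a 20-subunit complex has no label about 36% of the time.

Unlabeled protein can hide a defective probe. With Drp1, for example, Alexa 488 maleimide or GFP at either end can impair lipid-stimulated GTPase activity. Label effects vary between proteins and labs, so test your fluorescent version alone for binding, cutting and any lipid-stimulated nucleotide hydrolysis, alongside unlabeled protein.

I'd next image a small field at five to ten frames per second, at the same total protein concentration, comparing your current labeled fraction with a two- to threefold higher one. Calibrate against single fluorophores, and include unlabeled protein and buffer controls under identical illumination.

- If faster imaging reveals flashes before cuts, you were missing brief assemblies or misplacing cuts as the ends retracted.
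- If more label reduces dark cuts without changing the cutting rate, detection was limiting.
- If the probe fails alone, or more label slows cutting and adds persistent puncta, the labeled protein is impaired. Remove aggregates by gel filtration, or move or change the label, then retest.
- If dark cuts persist with an active probe, vary light and flow separately. Dependence on either suggests photodamage or tension breaking protein-weakened tubes, so add an oxygen scavenger or reduce flow.

A mutant that binds but cannot cut, or omitting any required nucleotide, is the best check for nonspecific rupture. In your existing movies, try averaging the protein frames just before dark cuts, aligned on the cut sites. Signal above random tube positions would reveal otherwise invisible protein.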